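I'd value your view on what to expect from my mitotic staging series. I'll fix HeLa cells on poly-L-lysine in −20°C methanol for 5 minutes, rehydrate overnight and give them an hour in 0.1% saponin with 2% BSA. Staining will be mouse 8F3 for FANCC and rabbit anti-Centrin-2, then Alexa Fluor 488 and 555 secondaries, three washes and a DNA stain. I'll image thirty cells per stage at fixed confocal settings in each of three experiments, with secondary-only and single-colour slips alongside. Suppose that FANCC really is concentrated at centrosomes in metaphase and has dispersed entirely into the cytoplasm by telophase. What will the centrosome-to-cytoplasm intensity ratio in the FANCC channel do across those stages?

The ratio compares two regions of the same cell, so laser power, gain and overall staining strength largely cancel once background is subtracted. What would not cancel is a signal added only at centrosomes, or a loss confined to the cytoplasm.

Non-specific antibody binding is the first candidate, since centrosomes are protein-dense and attract some antibodies. The secondary-only slips test the secondaries, but cannot test 8F3 itself. Any constant off-target binding would leave the telophase ratio above 1 while preserving a decline. To conceal the change, it would have to overwhelm the real metaphase signal or increase just as FANCC leaves. Nothing given suggests either, and pericentriolar material shrinks during mitotic exit, so sticking should, if anything, diminish. FANCC-depleted cells would identify any residual spot.

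Centrin-2 also remains at centrioles throughout mitosis and could contribute a persistent signal. However, Alexa Fluor 555 emits very little in a normal 488 detection window, particularly with sequential scanning, and the single-colour slips would reveal any leakage.

Methanol can extract some soluble protein while retaining the centrosome-bound pool. This would not cancel: losing half the cytoplasmic FANCC would double the metaphase ratio. By telophase, though, both regions contain the same dispersed pool and should lose similar fractions, leaving the ratio near 1. Extraction would have to bring the cytoplasm close to background to make the measurement unstable, which is unlikely with a brief precipitating fixation and saponin applied only afterwards.

The ratio should therefore be clearly above 1 at metaphase and fall through anaphase to about 1 at telophase, while the Centrin-2 foci remain visible. It will not approach zero, because dispersed FANCC still occupies the measured volume around the centrioles. The height of the metaphase peak will depend on fixation and region size, but the decline should faithfully reflect the dispersal.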